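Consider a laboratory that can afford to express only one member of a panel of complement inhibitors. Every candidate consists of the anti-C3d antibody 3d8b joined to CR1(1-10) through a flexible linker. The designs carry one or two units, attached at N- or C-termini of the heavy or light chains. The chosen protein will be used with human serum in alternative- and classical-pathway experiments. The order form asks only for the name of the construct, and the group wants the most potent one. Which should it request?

Potency data for such a panel come from adding serial dilutions of each protein to human serum, activating complement, and measuring what follows. The readout may be the terminal complex C5b-9 in an ELISA, lysis of red cells, or complement deposition on endothelial cells. The lower the molar concentration needed for half-maximal inhibition (IC50), the more potent the format.

These data need care when someone wants to predict a fold gain. Two-unit fusions are roughly 6 to 12 times as potent per mole as soluble CR1(1-10) in alternative-pathway assays, whereas their potent inhibition of the classical pathway comes without that large gain. No single multiplier covers both, and a prediction of that kind calls for comparing the monomer-to-fusion IC50 ratio between pathways.

This laboratory, however, needs only the name of the best format. Attachment to both heavy-chain C-termini is the most potent arrangement in ELISA, hemolysis and endothelial-cell assays alike, so one choice serves. The selection proceeds in the ordinary way.

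1. Confirm that the candidates belong to the family for which this ranking holds. Here they all share 3d8b, CR1(1-10) and a flexible linker, and they will be used in vitro with human serum.
2. Prefer two units to one, because two-unit fusions are more potent per mole of intact protein.
3. Prefer C-terminal to N-terminal attachment. The site affects activity, especially in the classical pathway, and C-terminal fusions perform better.
4. Among the remaining designs, take the one with its units on the heavy chains.
5. Check that the construct map shows the heavy chain followed by the linker and CR1(1-10), paired with an unmodified light chain.

There is no need to make a different construct for each pathway or to calculate ratios before ordering. The group should request 3d8b with CR1(1-10) on both heavy-chain C-termini.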